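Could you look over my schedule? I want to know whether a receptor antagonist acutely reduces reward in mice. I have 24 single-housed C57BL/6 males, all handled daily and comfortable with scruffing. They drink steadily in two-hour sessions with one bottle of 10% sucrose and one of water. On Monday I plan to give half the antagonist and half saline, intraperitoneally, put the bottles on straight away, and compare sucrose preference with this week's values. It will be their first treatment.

Move the drug day back about two weeks and spend that time giving daily saline injections. Handling does not prepare mice for the injection itself. An unfamiliar injection, even of saline, can make them drink extra water while their sucrose intake barely changes.

Preference is 100 × sucrose / (sucrose + water). A mouse drinking 1.9 mL of sucrose and 0.1 mL of water would score 95%, but another half milliliter of water would bring it to 76%. Monday's comparison could therefore resemble anhedonia, and the shift in your controls could obscure a real drug effect.

1. Record three or four uninjected sessions, keeping the two volumes separate. Subtract the drip from bottles on an empty cage, since normal water intake is tiny.
2. Give every mouse a real vehicle injection immediately before its session on consecutive days, including weekends, right up to the drug day. With alternate-day injections the extra drinking can keep returning, whereas it tends to fade over several daily sessions.
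3. Judge readiness by water intake on injected days. A sensible, though unvalidated, rule is three consecutive sessions with water and preference inside their uninjected ranges. Keep going if water stays high. Steady sucrose intake, steady total intake and normal rest days do not show readiness.
4. Take the last vehicle sessions as your baseline, and keep the saline group on the drug day.
5. Examine both volumes before the percentage. If water rises in both groups, habituate further and retest. Lower preference with unchanged sucrose intake is not enough to claim reduced reward.

The evidence for this schedule is limited. Stress is only the presumed cause, and the number of injections may matter as well as their spacing. Your first saline sessions will show how strongly your own mice respond.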